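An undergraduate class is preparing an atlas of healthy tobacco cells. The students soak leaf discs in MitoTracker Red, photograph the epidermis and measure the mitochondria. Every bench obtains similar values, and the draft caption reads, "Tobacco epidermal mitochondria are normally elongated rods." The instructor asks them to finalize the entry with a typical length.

Question 1. Does agreement among benches justify the caption?

No, because every bench would share any effect of the stain. In Arabidopsis, this dye can make mitochondria look longer than fluorescent proteins do. The evidence is narrow and does not settle what happens in tobacco, so the class must check.

Question 2. Where should the atlas value come from?

It should come from unstained tobacco stably expressing a mitochondrial fluorescent protein, with cell layer and light exposure held constant. A second reporter targeted elsewhere in the organelle should confirm the shape. Without such plants, the caption must drop "normally" and say that these stained lengths may exceed native ones.

Question 3. How can the class test its stain?

Assign reporter plants to dye or solvent-only treatment, keeping soaking, washing and mounting times equal. Measure the protein signal with one segmentation rule and average the plant medians in each group. Calculate 100 × (stained / mock − 1). Accept the stain only if the confidence interval across plants excludes a percentage change that would alter the entry.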